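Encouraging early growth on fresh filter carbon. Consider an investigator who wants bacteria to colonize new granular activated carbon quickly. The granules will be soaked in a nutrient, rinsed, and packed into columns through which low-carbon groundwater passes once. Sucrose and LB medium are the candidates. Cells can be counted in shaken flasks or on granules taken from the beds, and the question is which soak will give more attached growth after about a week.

Compare preloads in replicate columns at the intended flow, counting attached cells on days four and eight. Flasks can invert the answer: mineral shortage restricts growth on sucrose there, and LB wins. In once-through columns, sucrose yields about five times LB's biofilm at a short-lived peak around day eight. This holds for top-layer, coal-based carbon in groundwater with about 5 mg nitrogen and 40 µg phosphorus per litre; poorer water and slower flow remain untested. For similar columns, when no comparison is run and two weeks of extra cell shedding is acceptable, choose sucrose.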